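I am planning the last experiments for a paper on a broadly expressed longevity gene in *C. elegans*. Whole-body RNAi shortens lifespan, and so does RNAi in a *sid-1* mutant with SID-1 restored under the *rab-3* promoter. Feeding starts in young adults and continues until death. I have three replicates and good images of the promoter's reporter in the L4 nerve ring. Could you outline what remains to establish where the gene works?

The main job is to learn where RNAi operates in your old worms. Expression from *rab-3* transgenes can appear in the intestine at about day 5 of adulthood and persist through at least day 10. Larval images therefore say little about most of your assay, and crediting neurons could overstate their role. The evidence comes from a handful of lines, and leakage has not been proven to change lifespan, so test your construct directly.

1. Photograph the reporter on adult days 1, 5 and 10, and later if you can. Concentrate on the posterior intestine, and use nontransgenic worms of equal age to judge autofluorescence.
2. Give the actual lifespan strain RNAi against *elt-2* for intestine, *bli-3* for hypodermis and *unc-112* for muscle. Include RNAi-competent and unrescued animals. Cells can respond to RNAi without showing visible fluorescence.
3. Cross in a fluorescent reporter expressed in neurons and other tissues, feed RNAi against it, and quantify each tissue in aged adults relative to empty vector. Give this priority, because the developmental phenotypes in step 2 can miss a leak that begins later.
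4. Put the unrescued mutant through these assays and confirm that your target RNAi leaves its lifespan unchanged. This detects residual gut silencing in *sid-1* mutants, but it cannot detect leakage from the transgene.
5. Measure lifespan after intestinal knockdown, using *nhx-2p::rde-1* in an *rde-1* mutant. A comparable decrease means leakage could explain your finding, without excluding neurons. Normal survival with confirmed knockdown strengthens the neuronal case.

Name neurons alone only if silencing remains confined to them across the relevant ages, or if independent evidence rules out the other tissues. Otherwise, state that the gene is needed in cells expressing the transgene, possibly including the aging intestine, and that a neuronal requirement remains unproven.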